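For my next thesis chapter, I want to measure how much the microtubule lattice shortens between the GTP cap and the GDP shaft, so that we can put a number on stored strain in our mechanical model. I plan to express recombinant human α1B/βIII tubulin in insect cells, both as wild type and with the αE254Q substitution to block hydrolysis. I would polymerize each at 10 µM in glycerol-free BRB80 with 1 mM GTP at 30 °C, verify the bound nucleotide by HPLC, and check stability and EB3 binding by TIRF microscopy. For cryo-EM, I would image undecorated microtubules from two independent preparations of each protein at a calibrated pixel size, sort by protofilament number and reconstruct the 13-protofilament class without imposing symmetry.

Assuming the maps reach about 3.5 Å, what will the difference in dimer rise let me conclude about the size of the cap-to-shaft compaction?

At 3.5 Å, you should be able to measure a rise difference well below an ångström, because the repeat is averaged over many subunits. Calibrated pixels and independent preparations take care of scale and reproducibility. You have also avoided decorating proteins that could shift the spacing, matched the protofilament number and allowed for the seam. I expect a precise number.

My concern is what the mutant stands for. Replacing a catalytic glutamate with glutamine is a sensible way to trap an enzyme when the change leaves the structure of interest alone. In tubulin, though, αE254 completes the nucleotide site of the neighboring dimer, right at the longitudinal interface whose closure you are measuring. Removing its charge could alter contacts around the phosphate, magnesium and water, changing the spacing independently of hydrolysis. With a total effect of perhaps two ångströms, a small shift would be a large error, and an elastic energy calculation would square the distance.

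Your checks cannot separate those effects. HPLC can establish that GTP is retained, but either an expanded or a compact lattice could be stable. EB3 binding shows that its site is recognizable, without fixing the rise. A real cap is also a short, changing mixture of GTP, GDP with phosphate, and GDP subunits near a free end, so it need not share the spacing of a long, uniform lattice.

The bias could run either way. A large difference might reflect expansion caused by the substitution, while no difference might mean that it favors compaction despite bound GTP. I do not know which is likelier, so I would not even call the result an upper bound.

I would collect the data and report the difference between the E254Q GTP lattice and the wild-type GDP lattice, which does not by itself establish the size of native compaction. Add one chemically different substitution, such as E254A, since disagreement would expose dependence on the residue, although agreement would leave their shared loss of charge untested. In the model, keep compaction as a parameter to vary, with your measurement as one candidate value.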